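Dear colleague,

Read hastily, the description of the chloride channel mutant CLC-0 Y512A suggests that its slow gate never shuts. It actually shuts often, and those closures get blamed on the channel's other, faster gate, which then seems less open than it is.

Similarly, methylating one DNA strand supposedly blocks the cutting enzyme Eco72I, yet overnight digestion cuts roughly half the molecules, for unknown reasons. In both cases, a reduction gets mistaken for a zero. Now to your project.

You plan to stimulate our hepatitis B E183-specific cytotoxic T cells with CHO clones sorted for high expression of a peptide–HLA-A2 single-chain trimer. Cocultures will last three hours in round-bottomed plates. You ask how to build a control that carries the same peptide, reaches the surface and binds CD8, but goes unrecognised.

Your control will also be a nearly intact molecule standing in for an absent one, so whatever activity survives will enter your baseline. Leftover receptor binding is your still-closing gate, probably magnified by abundant ligand and sensitive T cells. You would underestimate the specific response.

Which substitution suffices has to be learned empirically. The familiar hotspot mutation K66A leaves these T cells responding, as do several other helix changes, and it can lower trimer expression despite the tethered peptide. Make V152E, numbering from the mature heavy chain. It silences both this line and an unrelated receptor. Match its surface level to wild type, and accept it only when CD107a, IFN-γ and TNF all fall to the background seen with untransfected cells.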